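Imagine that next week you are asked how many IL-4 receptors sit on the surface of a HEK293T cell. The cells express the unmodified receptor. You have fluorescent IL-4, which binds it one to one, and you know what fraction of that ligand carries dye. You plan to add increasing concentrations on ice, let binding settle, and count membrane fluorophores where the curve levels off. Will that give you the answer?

Some of you will hesitate at that plateau, because you remember click labeling. When a tetrazine dye reacts with the amino acid BCNK on a live cell, the signal can flatten while most copies remain unlabeled. How far it gets varies between labs, so with that chemistry you check your own labeled fraction before counting.

But look at what we have here. The receptor is unmodified, and the dye arrives already attached to its ligand. No click reaction has to take place on the cell. A one-to-one ligand like this reaches full occupancy, so the top of the specific binding curve really does mean that the receptors are filled.

So do the ordinary titration. Measure nonspecific binding with an excess of unlabeled IL-4, subtract it, and fit the curve for its maximum. Convert that maximum into labeled ligand molecules per cell. Then divide by the known labeled fraction of your ligand, because unlabeled molecules occupy receptors too. Report that value as the number of surface receptors.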